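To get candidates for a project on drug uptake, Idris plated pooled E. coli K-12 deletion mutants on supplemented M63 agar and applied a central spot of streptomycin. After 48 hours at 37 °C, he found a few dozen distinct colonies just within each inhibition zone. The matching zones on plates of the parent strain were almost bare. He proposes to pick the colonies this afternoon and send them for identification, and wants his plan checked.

The usual practice is to score at 48 hours, and its weakness is that it can miss resistant colonies that emerge slowly under the drug. That is a problem with sulfonamides, which need about a week. Idris used streptomycin, an aminoglycoside, and for other classes on this medium two days generally suffices. His colonies are already visible and clearly outnumber the background, so he should pick today. He can sequence up to about 48 per plate, keep genes found in at least two separate colonies, and retest them with the same incubation.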